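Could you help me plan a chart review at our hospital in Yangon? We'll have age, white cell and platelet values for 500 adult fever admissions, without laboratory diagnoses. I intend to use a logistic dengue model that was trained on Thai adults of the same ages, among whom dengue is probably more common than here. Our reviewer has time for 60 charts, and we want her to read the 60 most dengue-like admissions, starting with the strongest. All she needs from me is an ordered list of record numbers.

Most people would simply run the model and sort its predictions, and that is the right approach here.

A difference in prevalence becomes a problem when someone reads a borrowed model's output as a probability, or uses it to estimate how many patients have dengue. Those jobs call for confirmed local diagnoses. Your reviewer needs only an order within one hospital, and the number of charts is fixed by her time. Adjusting for prevalence would add the same constant to every patient's log-odds, so the same 60 people would come out in the same order, whatever prevalence you used. Your patients are also within the ages the model was trained on.

1. Make a table with one row per admission, containing the record number, age, white cell count and platelet count. Use the blood sample that the model specifies, such as the first one taken on admission.

2. Express the values in the model's units, and apply any transformations that are part of its published equation.

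3. Calculate each score as the intercept plus the sum of each coefficient multiplied by its predictor. Use the coefficients as supplied. You can leave the result on the log-odds scale, since converting it to a probability preserves the order.

4. Sort all 500 admissions from highest score to lowest. Keep full precision while sorting, so that rounding does not create ties.

5. Break any exact ties by a rule chosen beforehand, such as earlier admission first.

6. Take the top 60 rows and number them from 1 to 60. Save the full table with the model equation so that the selection can be reproduced, and describe it in your methods as the 60 highest-scoring admissions.

Send your reviewer the ranks and record numbers, and have her start at the top.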